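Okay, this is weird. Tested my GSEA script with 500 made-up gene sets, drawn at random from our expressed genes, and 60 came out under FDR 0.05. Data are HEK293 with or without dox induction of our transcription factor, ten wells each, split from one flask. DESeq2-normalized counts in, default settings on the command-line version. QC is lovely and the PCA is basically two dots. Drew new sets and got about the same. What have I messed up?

Probably nothing in your script. My best bet is that GSEA's defaults, phenotype permutation and weighted scoring, are a poor match for such clean data.

Wells from one flask often have very low dispersion, so signal-to-noise grows with read count. Your factor's abundant targets get huge values while most genes sit near zero, so a random set that catches one or two gets a high enrichment score. Shuffling the labels mixes induced and uninduced wells, which erases those extreme weights. The null scores are then too small, and chance membership looks significant, even with ten wells each.

To check, estimate dispersions from raw counts in edgeR and plot signal-to-noise against mean normalized count. Dispersions around 0.01 or below and a steadily widening spread point to this bias.

Rerun the same sets with -permute gene_set and 1,000 permutations. You should get about zero hits, because the null sets now catch strong targets too. Also open a few of the 60 enrichment plots, where I would expect a big jump from just a few high-count genes, often recurring between sets.

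For the real analysis, keep gene set permutation (as preranked GSEA does) and FDR 0.05, then repeat with -scoring_scheme classic, which removes the weighting. Favor pathways that survive both and have many members shifting, and cross-check with camera, since gene set permutation ignores correlation between genes.

If random sets still pass, check that your script reads the FDR q-value column, that identifiers are unique, and that the input matrix contains only the expressed genes you sampled from. Leaving thousands of unexpressed genes in the ranking makes your sets nonrandom relative to it.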